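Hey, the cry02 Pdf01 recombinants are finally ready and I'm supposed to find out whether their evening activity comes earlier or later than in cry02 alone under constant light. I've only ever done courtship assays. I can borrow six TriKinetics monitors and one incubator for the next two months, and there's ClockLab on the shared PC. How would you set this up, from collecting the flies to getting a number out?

I'd entrain both genotypes together for five days in 12:12 LD at 25 °C, release them into constant light at three intensities for seven to ten days, and compare evening peak times fly by fly. Flies lacking CRY and PDF can peak later than cry controls in dim light but earlier in bright light, so check this for your alleles. Each run takes about two weeks, so start bottles now and stagger them for three runs.

Collect males one to five days old, using brief CO2. Load each into a 5 mm tube with 5% sucrose and 2% agar at one end, capped or waxed, and cotton at the other. Two monitors per intensity hold 64 flies, so use 20 cry02, 32 cry02 Pdf01, 6 wild type and 6 Pdf01, ideally in matched backgrounds, mixing genotypes across monitors. The last two should become arrhythmic in constant light, which checks your lighting. Confirm both mutations in the recombinants if nobody has.

Record one-minute bins in DAMSystem, with computer sleep, automatic updates and daylight saving changes disabled. Add a water tray and temperature loggers, and test the light program for a day before loading. Entrain everything at the same intensity. To begin constant light, cancel lights-off and use neutral density film on shielded, ventilated shelves to give roughly 30, 300 and 1,000 lux at the tubes. Keep temperature equal across shelves, and lamps and intensities identical between runs.

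Run the files through DAMFileScan, open them in ClockLab, and exclude dead flies. Use 30-minute bins and the chi-square periodogram for period and percent rhythmic. Double-mutant rhythms often fade within five days, so for each initially rhythmic fly, smooth over two to three hours and take the evening peak on day two, in hours after the former lights-on. Follow that bout from LD where visible, since a large advance can resemble a delay.

Your number at each intensity is the circular mean peak time of the double mutant minus that of cry02, wrapped to within 12 hours of zero, with a bootstrapped 95% confidence interval, so negative means earlier. Report each run, and claim a general advance or delay only if the sign holds across intensities. If peaks are too broad, use activity offset. Give period alongside phase, because a gap that grows daily reflects different clock speeds.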